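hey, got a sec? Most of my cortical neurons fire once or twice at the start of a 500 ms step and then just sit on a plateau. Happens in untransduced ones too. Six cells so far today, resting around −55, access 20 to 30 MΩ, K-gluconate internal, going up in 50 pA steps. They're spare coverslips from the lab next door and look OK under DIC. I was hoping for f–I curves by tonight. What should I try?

My guess is that they're young neurons, and 50 pA steps are pushing them straight into depolarisation block. Resting at −55 also leaves some sodium channels inactivated. Ask next door how old they are, since firing once or twice is common in the first week or so.

On the next cell, check input resistance with a −10 pA step. At 1 GΩ, 50 pA is about 50 mV, so you could be skipping the whole firing range. Hold near −70 with bias current, balance the bridge, and go up in 5 to 10 pA steps, about 5 seconds apart. Your access is usable, though under 20 MΩ would be better.

If trains appear, collect your curves that way, keeping the starting voltage the same for every cell. If you still get one or two small, broad spikes, with high resistance and low capacitance, they're probably immature, so ask for coverslips at 14 days or older. If they're already that old, or input resistance is low and they need lots of holding current, suspect poor health or a leaky seal. Try a fresh coverslip and internal, and check that bath osmolarity is close to their medium's.

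If nothing gives trains tonight, record rheobase, spike shape and input resistance, and save the f–I curves for older cells.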